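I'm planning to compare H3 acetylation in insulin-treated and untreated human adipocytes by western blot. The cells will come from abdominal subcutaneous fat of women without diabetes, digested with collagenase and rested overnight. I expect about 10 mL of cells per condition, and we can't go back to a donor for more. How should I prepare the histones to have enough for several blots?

Put the whole cells straight into acid. Pelleting nuclei through sucrose/NP-40 first gives variable yields, whereas direct extraction gives two to three times the protein, roughly two-thirds histone by staining, and keeps essentially all H3 and most H2B.

Dounce drained cells five times in 0.33 M sulfuric acid. Start with one packed-cell volume, confirming recovery by blotting equal cell equivalents of cells and extract. Spin (250 × g, 10 minutes), remove only the oil, remix, and rotate for two hours at 4°C. Clarify cold (100,000 × g, one hour), precipitate the supernatant overnight on ice with 25% trichloroacetic acid, respin, and use the acetone-washed pellet for your blots.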